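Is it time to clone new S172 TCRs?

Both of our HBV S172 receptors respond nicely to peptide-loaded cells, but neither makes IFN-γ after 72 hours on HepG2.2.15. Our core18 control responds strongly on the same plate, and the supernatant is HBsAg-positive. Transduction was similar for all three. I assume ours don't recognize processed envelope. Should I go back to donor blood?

Keep both for now. HepG2.2.15 makes relatively little envelope and can miss working S172 TCRs, which your core18 control cannot reveal. Change antigen level and background by adding high-envelope HepG2-SML and S-transfected, HLA-A2-positive HeLa, each with antigen-negative controls. Measure killing alongside IFN-γ. Reject a nonresponder only where another S172 TCR responds specifically, and confirm survivors on infected HLA-A2-expressing HepaRG. Evidence is sparse: low antigen with modest avidity is plausible, but cell type may contribute. To separate them, titrate S in one line, then compare backgrounds at matched S and HLA.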